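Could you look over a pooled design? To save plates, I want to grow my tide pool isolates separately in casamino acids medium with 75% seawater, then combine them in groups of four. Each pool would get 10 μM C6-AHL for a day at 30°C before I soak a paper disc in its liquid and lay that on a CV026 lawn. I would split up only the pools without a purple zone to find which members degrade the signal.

A purple zone forms when AHL diffuses from the disc and CV026 responds by making pigment. A blank disc therefore reflects anything that interrupts that process. Your medium alone can produce one after a day with the signal, so every pool, and then every member, could appear active.

Grow the isolates for 24 hours as intended and combine them. Then centrifuge each pool, discard the liquid, and take up the cells in 0.5 mL of 1× phosphate-buffered saline (PBS) containing 10 μM C6-AHL. Shake overnight at 30°C beside a cell-free portion of that solution. Load discs with the supernatants, including a control disc on each lawn.

With single isolates, this buffer procedure identifies real degraders, though it has never been run against the in-medium assay for comparison. Pooling is your own extension, so also test a few strains individually. Any enzyme secreted before the spin will be lost.

When the control zone is poor, check your stock, PBS and biosensor and repeat. When it is strong, split the blank pools, retest their members in PBS, and confirm those hits.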